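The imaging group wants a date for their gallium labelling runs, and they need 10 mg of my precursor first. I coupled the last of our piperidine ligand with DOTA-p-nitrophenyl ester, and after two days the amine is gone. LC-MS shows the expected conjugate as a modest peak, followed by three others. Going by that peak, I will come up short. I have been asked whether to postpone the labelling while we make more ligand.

I can't forecast the supply from that peak yet. The later ones may be my conjugate carrying one to three extra p-nitrophenyl groups on the chelator. Those groups come off with heat, so purifying today could throw away the very material I am missing.

I'll look for neutral masses of amine + 386.18 + 121.02n, where n = 0 is product and n = 1 to 3 are the adducts. If they match, and an aliquot shows that the ligand tolerates warm base, I'll stir the reaction at 70 °C for about 3 hours. That has to come before evaporation or acid, because losing the base should slow cleavage. A cooled sample should then show the adducts gone and the product larger. If some remain, I'll keep heating with hourly checks, stopping at any degradation. If nothing matches, I'll skip the heat.

The gain isn't well established, and nitrophenyl absorbance exaggerates the adducts' UV share. I'll give the imaging group a date once I have weighed the HPLC-purified solid.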